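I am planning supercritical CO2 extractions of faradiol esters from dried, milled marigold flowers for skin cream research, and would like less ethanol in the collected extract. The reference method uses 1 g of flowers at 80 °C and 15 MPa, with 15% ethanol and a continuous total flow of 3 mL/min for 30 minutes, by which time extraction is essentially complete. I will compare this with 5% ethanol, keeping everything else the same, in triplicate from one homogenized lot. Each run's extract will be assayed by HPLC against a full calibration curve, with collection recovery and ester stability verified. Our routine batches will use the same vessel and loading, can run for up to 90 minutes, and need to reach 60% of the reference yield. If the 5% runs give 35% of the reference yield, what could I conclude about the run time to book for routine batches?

Your 35% would be a trustworthy measurement. One homogenized lot and triplicate runs limit sampling error, while the calibration, recovery and stability checks rule out the main ways of losing or miscounting esters. The reference is essentially complete, so it is a fair denominator, and using the same vessel and loading removes any scale-up problem. The difficulty is that one time point says little about what happens afterward.

If the weaker solvent is simply saturated with esters, each additional minute removes about the same amount, and you would reach 60% at roughly 51 minutes. If it instead removes a constant fraction of what remains, leaving 65% every half hour, you would reach the target at about 64 minutes and have 73% by 90. Both fit your limit, but both assume that the remaining esters are as accessible as those already collected.

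Does that hold with less ethanol? Besides improving solubility, ethanol can swell plant material and displace compounds from binding sites. At 5%, you might quickly collect the esters exposed by milling while the rest remain adsorbed or enclosed in intact cells. The yield could then be 30% at ten minutes, 35% at thirty and only 45% at ninety, though findings are mixed on whether weaker solvent conditions really lower the plateau. Continuous fresh solvent would not help much, because release from the solid would set the pace. Complete extraction at 15% cannot exclude this, since you are reducing the very ingredient that may have made it complete. Your triplicates could agree beautifully, and every batch booked for 65 minutes would still fall short.

So you could conclude that you will probably need at least 50 minutes, but you could not conclude that 90 will be enough. I cannot tell from these facts which curve you will get.

Extend the three planned 5% runs to 90 minutes, collecting separate fractions ending at 30, 45, 60, 75 and 90. The first fraction preserves your original comparison. Book the earliest time at which cumulative yield clears 60% in all three, and if none does, you will need more ethanol.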